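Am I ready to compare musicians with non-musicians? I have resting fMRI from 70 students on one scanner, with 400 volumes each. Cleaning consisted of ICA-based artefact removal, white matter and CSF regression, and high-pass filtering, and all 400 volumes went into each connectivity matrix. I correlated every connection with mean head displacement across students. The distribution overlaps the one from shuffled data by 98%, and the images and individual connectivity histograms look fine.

Yes, go ahead with the comparison.

A good result for mean displacement can mislead when frames have been scrubbed. The average over surviving frames then leaves out the worst movements, and people with similar averages may have lost very different amounts of data. In that setting you would also test connectivity against the number of frames removed and the proportion retained.

Your matrices use all 400 volumes from every student. The ICA step removes artefactual components while leaving the time points in place, so your displacement average covers the whole scan, including its worst moments. Everyone has zero frames removed and a retained proportion of one, and a correlation with a constant is undefined. The motion check you ran is the appropriate one, and 98% exceeds the customary 95% target.

Fix the pipeline as it stands, report the overlap, and run your planned group test. Describe the check as showing little widespread linear association with mean motion, since it does not certify each individual connection.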